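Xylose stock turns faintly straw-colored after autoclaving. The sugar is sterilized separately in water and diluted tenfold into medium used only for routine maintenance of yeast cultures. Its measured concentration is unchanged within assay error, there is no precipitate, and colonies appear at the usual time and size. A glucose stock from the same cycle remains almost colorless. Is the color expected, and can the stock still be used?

Yes, a faint straw color is expected, and the stock is fine for routine maintenance. Xylose, like other pentoses, degrades more readily on heating than glucose, so it often colors in a cycle that leaves glucose almost clear. It takes very little breakdown product to tint a solution, and you dilute that tenfold. Your unchanged concentration and normal colonies confirm that it doesn't matter here.

Keep using this bottle as usual. If you would like a paler stock next time, there are two easy options:

1. Autoclave for just 15 minutes at 121 °C in modest volumes, and take the bottles out as soon as it is safe, since lingering in a hot chamber adds color.
2. Pass the solution through a 0.2 µm filter instead. This is the better choice if you later need it for quantitative fermentations or inhibitor studies, where traces of furfural could muddy a comparison.

I would only replace a batch that came out distinctly brown, turned cloudy or slowed growth.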